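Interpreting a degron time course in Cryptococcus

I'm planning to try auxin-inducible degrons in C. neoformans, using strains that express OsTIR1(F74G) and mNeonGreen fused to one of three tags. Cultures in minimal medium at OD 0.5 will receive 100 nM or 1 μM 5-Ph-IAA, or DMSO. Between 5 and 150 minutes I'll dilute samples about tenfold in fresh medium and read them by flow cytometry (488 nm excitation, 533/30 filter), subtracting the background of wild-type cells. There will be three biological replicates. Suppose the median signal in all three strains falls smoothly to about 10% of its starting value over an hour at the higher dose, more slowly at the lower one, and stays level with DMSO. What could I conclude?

Consider what a cell experiences once the 5-Ph-IAA arrives. The compound enters, binds OsTIR1(F74G) and recruits the tagged protein for ubiquitination, after which the proteasome unfolds it and fluorescence is lost. A smooth, dose-dependent decline fits that sequence. Growth alone could not produce it: even if synthesis stopped, a doubling time of roughly two to three hours would lower the signal by only about 20 to 30% in an hour.

Could the compound be dimming mNeonGreen instead? Indoles can quench fluorophores, but collisional quenching generally needs millimolar concentrations, and this chromophore is shielded inside a protein barrel. You have at most 1 μM in the medium, diluted tenfold before reading, and the compound does not absorb appreciably at 488 nm. Weak-acid effects on cytoplasmic pH are similarly negligible at that dose. Neither is a credible source of a progressive 90% loss.

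At sampling, the cell moves into fresh medium and remains alive. The higher dose becomes 100 nM, which your own curve shows is still active, so degradation can continue while the tube waits. A minute or two matters little against an hour-long decline, although a ten-minute queue would distort the earliest points. Recovery requires new protein to be made and mature, so it should be negligible with prompt reading. The level DMSO signal also argues against handling itself causing the loss.

You could reasonably conclude that all three tags support rapid, dose-dependent, 5-Ph-IAA-induced degradation of mNeonGreen in C. neoformans. About 90% is removed within an hour at 1 μM, corresponding to an apparent half-life of roughly 18 minutes if the decline is exponential. Read samples promptly and use the actual acquisition times for fitting. The speed and depth of depletion for native proteins will depend on each target, but the system works as intended on this reporter.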